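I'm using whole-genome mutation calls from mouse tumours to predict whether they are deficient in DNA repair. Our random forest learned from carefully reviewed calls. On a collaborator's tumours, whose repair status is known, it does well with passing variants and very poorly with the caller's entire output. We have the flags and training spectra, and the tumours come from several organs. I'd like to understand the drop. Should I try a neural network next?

False calls often pile up in one sequence context, because a pipeline makes the same mistake in every sample. That can shift predictions together, so one artefact may cost more accuracy than all the other errors combined. A neural network would receive the same distorted input.

Keep your forest and set some mice aside. On the rest, record accuracy with all calls and with passing calls. Plot the 96 trinucleotide classes for rejected, passing and training variants, matching organ and repair status. Look for an excess common to all groups, then see whether it sits in single-base repeats.

Now take out just the rejected variants of each suspect class, one class per run. Divide the accuracy regained by the original gap. Check the winner in the reserved mice, alongside a control that drops equally many rejects from other classes. Without a clear winner, combine removals progressively.

Evidence for such concentrated damage is slim and concerns human tumour typing, so trust your own ratio. Apply every filter when assigning repair status.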